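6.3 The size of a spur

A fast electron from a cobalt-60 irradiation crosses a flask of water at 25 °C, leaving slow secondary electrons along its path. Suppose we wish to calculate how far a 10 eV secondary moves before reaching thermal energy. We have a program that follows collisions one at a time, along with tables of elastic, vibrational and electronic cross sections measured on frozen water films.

Take the elastic mean free paths from liquid-water data, and use the angular distributions that belong to them. Such sets come from microjet photoelectron measurements combined with ab initio calculations. At each energy, compute σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. Draw the polar angle by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly. The film tables can still supply vibrational losses.

An electron's net displacement depends on how soon it forgets its direction. Amorphous-ice elastic values preserve that memory too long for the liquid, even when properly treated as isotropic momentum-transfer values. The calculated spur can therefore be several times too wide, with the worst errors below 20 eV. Multiplying the table by a constant may repair one energy range, but leaves others wrong.

For this reason, test two benchmarks. Electrons starting below 2.5 eV should reproduce photoinjection distances, while the 10 eV secondary should approach the 7–8 nm root-mean-square separation inferred from radiolysis. Laboratories do not all agree on the best dataset, so run both tests in your own program.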